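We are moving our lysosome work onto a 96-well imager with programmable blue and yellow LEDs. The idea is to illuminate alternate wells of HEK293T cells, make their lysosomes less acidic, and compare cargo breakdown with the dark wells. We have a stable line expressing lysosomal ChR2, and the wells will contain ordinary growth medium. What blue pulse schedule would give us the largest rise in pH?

Change the opsin before tuning pulses. With V-ATPase active, lysosomal ChR2 acidifies the lumen despite conducting protons, and it alkalinises only when that pump is blocked. Using LEDs does not remove the problem, so your lit wells could move the wrong way.

Express the lysosomal chloride pump NpHR3.0 and stimulate near 594 nm. In pilot wells, image lysosomal pHluorin with dim 488 nm light. It should brighten over one to three minutes while illuminated wells lacking the opsin stay flat. Check again at your assay's endpoint, because the shift's duration is not established.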